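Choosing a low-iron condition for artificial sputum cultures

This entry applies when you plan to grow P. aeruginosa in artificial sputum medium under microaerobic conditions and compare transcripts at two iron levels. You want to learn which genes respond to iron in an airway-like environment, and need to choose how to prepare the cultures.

**Risk:** Poor growth without added iron can be mistaken for a starvation response. In anaerobic defined nitrate medium, at least one strain nearly stops growing without iron yet barely induces PrrF. Calprotectin in replete medium lets it grow and strongly induces PrrF. Reports from different groups disagree, and microaerobic sputum medium needs its own test.

**Check:** From one preculture, grow triplicates with iron, without added iron, and with iron plus 10 µM human calprotectin heterodimer. Compare PrrF at 8 h.

**Action:** Keep omission if PrrF rises strongly. If only calprotectin raises it, use calprotectin.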